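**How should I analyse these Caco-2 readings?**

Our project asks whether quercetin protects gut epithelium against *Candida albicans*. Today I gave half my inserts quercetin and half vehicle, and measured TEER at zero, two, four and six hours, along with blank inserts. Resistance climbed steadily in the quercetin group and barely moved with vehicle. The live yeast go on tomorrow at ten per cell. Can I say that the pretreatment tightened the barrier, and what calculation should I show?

**Best answer**

Use your TEER readings in the normal way, comparing the blank-corrected change with vehicle. Early rises become misleading when live yeast are on the monolayer. They raise Caco-2 resistance nonspecifically for about six hours, perhaps by settling and multiplying there, and this can conceal opening junctions. Your yeast do not arrive until tomorrow, so they cannot have influenced today's numbers.

1. Check that the inserts met your laboratory's usual resistance threshold and that both groups started at similar values. Confirm that volumes and measuring temperature were consistent, since cooling raises resistance.
2. Subtract the blank from every reading, then multiply by membrane area to obtain Ω·cm².
3. Express each insert relative to its own starting point as 100 × TEER(t) / TEER(0).
4. Plot those percentages for both groups and estimate the difference between them, with a confidence interval. If you test the whole curve, account for having measured the same inserts repeatedly.
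5. Repeat with independently seeded cultures, averaging replicate inserts within each run.

If the difference holds up, write that quercetin increased TEER relative to vehicle, indicating a tighter barrier to ions before challenge. You need no additional assay to make that statement. Take another reading just before inoculation to qualify the monolayers.

Tomorrow's protection question does need a different readout, because yeast will then be present. Add Lucifer Yellow apically at 1 mg/mL with the inoculum, and follow basal fluorescence from the start, hourly, for at least seven hours (425 nm excitation, 540 nm emission). Express each group's fluorescence increase as a percentage of the increase in its matching yeast-free control, and check cell survival alongside it. None of that alters the interpretation of the measurements you already have.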